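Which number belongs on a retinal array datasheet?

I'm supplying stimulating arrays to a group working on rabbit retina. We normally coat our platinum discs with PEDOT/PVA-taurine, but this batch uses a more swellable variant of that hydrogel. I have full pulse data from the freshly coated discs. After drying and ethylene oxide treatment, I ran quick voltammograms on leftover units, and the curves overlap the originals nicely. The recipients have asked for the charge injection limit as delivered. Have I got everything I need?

Charge storage capacity and charge injection limit can move independently. A slow voltage sweep counts charge that a brief pulse may be unable to reach, so overlapping curves do not confirm pulse performance. In PEDOT/PVA-taurine, whether it swells a little or a lot, expect drying plus ethylene oxide to reduce the injection limit. That expectation rests on little data and the cause is unsettled, so your variant needs its own paired readings.

Let the aerated leftovers rehydrate thoroughly in buffered saline, then reproduce your earlier charge-balanced biphasic test with the same phase duration. Polarisation is the voltage at the cathodic phase's end minus the immediate access voltage. Increase the amplitude until polarisation equals −0.6 V relative to Ag/AgCl, then divide the charge per phase by the disc's geometric area.

Take a mean for each array and compare it with that array's fresh mean to see what fraction remains. Put the sterilised value and its spread on the datasheet, stating the phase duration and electrolyte. Tell the recipients to confirm polarisation in the eye with their intended pulses.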